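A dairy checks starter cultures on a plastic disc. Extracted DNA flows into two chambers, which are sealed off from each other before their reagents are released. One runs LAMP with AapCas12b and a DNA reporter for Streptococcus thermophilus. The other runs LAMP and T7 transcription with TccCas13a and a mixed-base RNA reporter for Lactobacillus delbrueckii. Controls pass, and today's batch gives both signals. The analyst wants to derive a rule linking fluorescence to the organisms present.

The seal between the chambers settles the interpretation. Fluorescence equals background plus the contribution of every active nuclease that reaches the reporter. In a shared volume, this gives

RNA signal = background + Cas13a cleavage + Cas12b cleavage,

because activated AapCas12b can cut mixed-base RNA. That last term matters in some laboratories and not others, so shared reactions need checking with the Cas12b target alone. On this disc, AapCas12b cannot reach the RNA reporter, making the term zero. Subtract each chamber's blank and apply the usual thresholds. Today's batch contains DNA from both organisms.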